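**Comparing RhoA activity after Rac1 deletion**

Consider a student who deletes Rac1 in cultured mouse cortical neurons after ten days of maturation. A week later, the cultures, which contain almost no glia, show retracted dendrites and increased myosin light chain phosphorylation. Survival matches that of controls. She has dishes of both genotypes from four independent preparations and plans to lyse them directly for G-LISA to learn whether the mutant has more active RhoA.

Lyse the cultures as planned and compare the genotypes directly. Work rapidly on ice, because RhoA loses its bound GTP through hydrolysis after lysis. Equalize protein, subtract the assay blank, and divide the mutant signal by the control signal from the same preparation. Treat each preparation as one replicate. Blot matched lysates for total RhoA and for phosphorylated and total myosin light chain, so that greater activation can be distinguished from greater abundance.

A more elaborate design is needed when proliferating cells round poorly or mistime mitosis. Their lysate mixes all phases of the cell cycle, and a rise in RhoA activity confined to G2 can almost disappear in the average. Such cells should be assayed in synchronized G1/S and G2 fractions alongside an asynchronous culture.

Mature cortical neurons, however, have left the cell cycle, and these dishes contain almost nothing else. There is no G2 population whose signal could be diluted. Thymidine or a Cdk1 inhibitor would add drug exposure without enriching anything, so the ordinary comparison answers the student's question.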